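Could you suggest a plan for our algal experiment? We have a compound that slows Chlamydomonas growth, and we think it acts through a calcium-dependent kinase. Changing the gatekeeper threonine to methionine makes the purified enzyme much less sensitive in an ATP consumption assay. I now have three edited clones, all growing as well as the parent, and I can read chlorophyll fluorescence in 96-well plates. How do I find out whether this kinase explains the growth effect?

The standard test is to calculate R = EC50(mutant)/EC50(parent) and reject the target if R does not rise, but this can discard a real target. Your substitution may have halved the enzyme's activity, with another kinase sustaining growth. If your compound inhibits that backup too, resistance can vanish or reverse.

First, measure drug-free phosphorylation of a separate substrate per amount of enzyme. ATP consumption also counts autophosphorylation, which can hide a defect. If activity is low, look for a more active resistant substitution.

Next, test your compound against paralogs and coexpressed pathway kinases, starting with those that have small gatekeepers.

Then titrate four compounds on the parent and all clones: yours, a selective backup inhibitor, a second target inhibitor that the mutant resists and that spares the backup, and an unrelated drug. Calculate confidence intervals from log R across independent experiments, aiming to resolve 1.5-fold shifts.

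Resistance specific to the target inhibitors supports your hypothesis. Hypersensitivity to only your compound and the backup inhibitor suggests compensation and leaves the target unsettled. Evidence for this mechanism is limited, so check whether restoring full activity removes the hypersensitivity.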